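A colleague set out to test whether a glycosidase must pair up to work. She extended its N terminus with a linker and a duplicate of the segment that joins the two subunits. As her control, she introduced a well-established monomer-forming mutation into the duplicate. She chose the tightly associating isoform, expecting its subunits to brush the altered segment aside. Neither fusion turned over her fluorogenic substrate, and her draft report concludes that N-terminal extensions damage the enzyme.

The conclusion is premature, because nothing shows that the control segment has stopped binding. The mutation earned its reputation in dimers where both sides were altered. Here the receiving side is normal, and the linker prevents the segment from diffusing away. When its effective concentration is ten times its untethered dissociation constant, roughly nine sites in ten are covered, however poor that affinity sounds.

Choosing the tight isoform offers no assurance either. The duplicate resembles a subunit's contact surface, so this isoform may be especially good at holding it.

She should keep the linker and build a scrambled duplicate with identical composition and misplaced contact residues. She should then run it beside the original fusion and the unextended enzyme, matching isoform, concentration and buffer. Full activity from the scramble would reverse her conclusion and support a specific block. Reduced activity would warrant an independent scramble and the bare linker, to tell fortuitous binding from structural harm.

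Experience with this failure is narrow, and activity alone does not measure binding. Her report should therefore describe any residual binding as an inference.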